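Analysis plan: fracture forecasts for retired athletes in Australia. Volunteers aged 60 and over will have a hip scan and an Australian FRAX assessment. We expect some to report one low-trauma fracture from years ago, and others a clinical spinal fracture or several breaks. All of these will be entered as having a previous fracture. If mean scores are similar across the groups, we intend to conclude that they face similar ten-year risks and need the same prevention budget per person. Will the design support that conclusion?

Similar scores cannot establish similar risks, because FRAX ignores fracture site and number. In Manitoba scan referrals, Canadian FRAX needs major osteoporotic probability multiplied by 1.3 after old clinical vertebral or multiple fractures, and hip probability by 1.7 after multiple fractures. Those factors may not transfer to Australian volunteers. Using comparable follow-up records, we will divide ten-year incidence, with death as a competing risk, by mean prediction for no fracture, hip, vertebral, other single and multiple fractures. We will correct any shared excess generally and any isolated excess by history before setting budgets.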